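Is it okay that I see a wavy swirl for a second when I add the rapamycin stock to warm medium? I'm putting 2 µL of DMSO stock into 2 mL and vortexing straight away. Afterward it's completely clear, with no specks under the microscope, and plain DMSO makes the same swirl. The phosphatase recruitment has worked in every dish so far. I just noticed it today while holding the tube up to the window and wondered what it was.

Yes, that's completely normal. You're seeing schlieren, the ripples that appear when liquids with different refractive indices mix. DMSO bends light more strongly than the medium does, so the stream is briefly visible until it disperses, much like the shimmer above a hot road.

Plain DMSO making the same swirl shows that it comes from the solvent. Precipitated rapamycin would look cloudy or leave specks, and your clear medium and consistent recruitment indicate that the cells are getting enough dissolved drug. Your dilution gives 0.1% DMSO, a standard working level, and vortexing straight into warm medium is good technique, so carry on as you are.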